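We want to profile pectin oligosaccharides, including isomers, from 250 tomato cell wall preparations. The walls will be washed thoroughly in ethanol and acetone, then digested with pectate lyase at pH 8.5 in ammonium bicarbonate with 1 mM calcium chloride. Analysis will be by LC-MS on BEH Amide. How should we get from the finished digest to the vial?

Fruit sugars and pigments are the usual complaint, but your washes should take care of them. Think next about what you add yourself. A small helper for an enzyme outlasts the reaction, escapes protein removal, and may wear down a separation over many injections.

Yours is calcium. Glycosaminoglycan digests with about a ninth as much in their buffer reportedly spoil BEH Amide resolution quickly, probably because of that metal. For pectin this is only a suspicion, but merging peaks would exaggerate some products and conceal others.

I would pilot EDTA as column protection, even if heat fully stops your lyase. Add it after digestion to 2.5 mM, or more if needed to exceed total calcium and magnesium, counting the walls' contribution. Heat, centrifuge, and filter through regenerated cellulose, since polyethersulfone and polypropylene plates can leach polymers. Confirm that your oligosaccharides survive this workup. On a spare column, run a series of pooled digest with EDTA and then one without. If the suspicion is right, resolution should hold better with EDTA.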